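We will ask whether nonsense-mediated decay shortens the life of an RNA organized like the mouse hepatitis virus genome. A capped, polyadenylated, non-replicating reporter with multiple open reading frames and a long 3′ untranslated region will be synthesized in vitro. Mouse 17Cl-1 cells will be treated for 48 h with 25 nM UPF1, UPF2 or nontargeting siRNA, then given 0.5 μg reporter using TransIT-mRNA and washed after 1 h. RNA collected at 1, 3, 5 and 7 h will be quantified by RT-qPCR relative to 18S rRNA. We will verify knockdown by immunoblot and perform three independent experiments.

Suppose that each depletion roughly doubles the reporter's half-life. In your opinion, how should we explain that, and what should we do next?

The classical NMD assay was developed on nuclear, spliced transcripts, where an exon junction complex downstream of a stop codon triggers decay. This reporter never acquires one. However, NMD also recognizes termination far from the poly(A) tail, which requires translation but not splicing. A capped RNA whose first stop codon is followed by further reading frames and a long untranslated region has the necessary properties.

Could NMD instead attack any transfected RNA? Recognition depends on where ribosomes terminate, and delivery supplies no such signal. An ordinary synthetic messenger with a short 3′ untranslated region should largely escape. To explain the result, a general effect would have to halve the lifetime of such RNAs and require both UPF1 and UPF2, which is unlikely. UPF2 is especially informative because UPF1 also serves other decay pathways.

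The usual half-life measurement also assumes that the RNA counted is available for translation, whereas much transfected RNA remains in lipid complexes or endosomes. That pool can distort absolute half-lives, but it should mostly dilute an NMD effect. Normalizing each curve to its 1 h value removes simple differences in uptake.

The best explanation is that NMD shortens this reporter's life, probably through its long effective 3′ untranslated region. The next step is to locate the trigger using a matched single-reading-frame reporter with a short untranslated region, which should respond little, alongside rescue with siRNA-resistant UPF1. Showing relevance to the virus would then require measuring genomic RNA stability early in infection, when viral proteins may protect it.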